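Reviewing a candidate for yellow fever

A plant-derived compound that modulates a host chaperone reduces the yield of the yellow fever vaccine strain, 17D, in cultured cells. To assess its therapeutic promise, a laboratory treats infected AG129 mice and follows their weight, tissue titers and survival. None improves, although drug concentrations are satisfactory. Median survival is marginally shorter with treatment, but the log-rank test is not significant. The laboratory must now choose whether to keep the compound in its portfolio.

The important detail is the pairing of a host target with mice unable to sense type I or II interferon. A chaperone modulator may need those signals despite having no obvious connection to them. Rejecting it now could mistake a limitation of the model for a failure of the drug. The small survival difference does not establish harm.

The first three steps below govern the decision.

1. Derive macrophages from AG129 and wild-type bone marrow. Under the same infection conditions, expose each to vehicle and to noncytotoxic levels of compound, then quantify viral RNA and infectious virus.
2. Obtain the log reduction, log10(vehicle titer / treated titer), within each strain, since untreated yields may differ considerably. Test for a genotype-by-treatment interaction. Check that wild-type yields sit far enough above the detection limit to reveal suppression.
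3. Classify the outcome. Suppression in wild-type cultures alone means that the animal experiment cannot settle the question. Suppression in both strengthens the case for rejection. Its absence from both suggests that the original activity depends on cell type.
4. Trace any strain difference to its source using receptor blockade or background-matched knockouts. AG129 and C57BL/6 mice, for instance, differ at many other genes.
5. Assess efficacy in an interferon-responsive system, such as primary human hepatocytes. Success against a different virus in immunocompetent mice shows that the regimen can work in an animal, but leaves yellow fever efficacy unproven.
6. Counteract the chaperone effect and ask whether antiviral activity disappears. Give one group only the counteracting agent, whose own protective effect could otherwise obscure the answer.

Experience with this kind of false negative is narrow, and interferon dependence remains a hypothesis until step 4 supports it. The argument carries less weight for drugs that target viral proteins and cannot rescue one that is toxic or significantly worsens disease. A compound active only in wild-type cells should stay under investigation, without promotion to the next stage.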